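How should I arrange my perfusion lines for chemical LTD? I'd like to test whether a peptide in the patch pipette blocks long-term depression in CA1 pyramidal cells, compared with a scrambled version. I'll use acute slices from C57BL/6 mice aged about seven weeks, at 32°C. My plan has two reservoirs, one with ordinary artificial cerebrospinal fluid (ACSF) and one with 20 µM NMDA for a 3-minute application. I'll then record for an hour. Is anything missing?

Every point on a graph of this kind comes from a neuron that made it through the NMDA. Typically the cell depolarizes strongly, fires for a few minutes and returns to rest. But it is a familiar experience with slices like yours that some stay depolarized for good, even at 20 µM. They get written off as bad recordings, which can leave a sample enriched for resistant neurons. If your peptide affects which cells last, that selection could distort the comparison.

Add a third reservoir containing the NMDA receptor antagonist APV, and run the experiment as follows.

1. Prepare every reservoir with ACSF containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate. Experience favors both for healthy cells.
2. Let the peptide diffuse in and obtain a stable baseline.
3. Give your 3 minutes of NMDA.
4. Change directly to 100 µM APV for 5 minutes. Prime the tubing beforehand so that there is no intervening wash.
5. Return to ACSF and finish the hour.
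6. Interleave time-matched recordings with APV alone, for each peptide.
7. Report how many cells you started and how many you lost in each condition.

Order matters. APV present throughout induction prevents LTD, whereas APV after the pulse allows it. Expect currents in the scrambled group to end up around 30% below baseline.

This is a working recipe, without a side-by-side test against ordinary washout for either survival or LTD size, which makes step 7 important. Should you go on losing cells, cut the dose or exposure time and make sure the scrambled group still depresses.

Your two-reservoir arrangement would be the right one for studying natural recovery, or NMDA receptor responses just after the pulse, because APV would change those. You want synaptic strength an hour later, so install the third line.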